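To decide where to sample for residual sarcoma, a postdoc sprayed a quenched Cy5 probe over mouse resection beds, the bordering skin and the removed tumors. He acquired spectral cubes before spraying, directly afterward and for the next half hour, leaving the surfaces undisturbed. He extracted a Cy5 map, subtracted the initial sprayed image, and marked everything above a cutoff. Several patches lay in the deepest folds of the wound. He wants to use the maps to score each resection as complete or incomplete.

Those patches cannot be scored yet. Folds collect liquid, and probe that has never been activated still fluoresces. Any that arrived after the initial image survives his subtraction and can pass for tumor. A real deposit on a draining ridge could meanwhile fall below the cutoff.

He should map the two probe states separately. The earliest sprayed skin provides the intact spectrum, and the removed tumor at peak activation provides the activated one. From each he must subtract the same site's unsprayed autofluorescence. Adding tissue and bare stage spectra completes a fixed library, to be fitted at every pixel with nonnegative weights. He should then reset his cutoff on the activated map alone, after subtracting its pre-spray values. A patch that moves into the intact map suggests pooled spray.

Before rescoring, he should confirm that the peak-normalized references differ more than repeats do, that skin stays low in activated signal, and that an inhibitor reduces it in tumor. Better margin calls are unproven, so he should check maps made both ways against histology. If the two weights are unstable, he should return to one dye spectrum with baseline subtraction and an inhibitor control, treating the folds cautiously.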